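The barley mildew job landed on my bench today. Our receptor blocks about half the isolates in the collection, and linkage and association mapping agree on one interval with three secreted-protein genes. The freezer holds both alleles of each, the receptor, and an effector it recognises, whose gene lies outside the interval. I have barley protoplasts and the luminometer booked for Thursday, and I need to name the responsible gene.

A quick pairwise screen could wrongly dismiss all three genes. The recognised effector may be shared by every isolate, and so invisible to mapping, while our interval encodes its suppressor. I can only see suppression where cells would otherwise die.

On Thursday, each allele goes in with receptor alone and with receptor plus a constant effector dose, beside receptor-free controls. I am looking for luminescence above the receptor-plus-effector wells with only the colonising allele, and no baseline shift from either allele. Partial rescue counts. Meanwhile, I will check whether colonising isolates express the effector intact.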